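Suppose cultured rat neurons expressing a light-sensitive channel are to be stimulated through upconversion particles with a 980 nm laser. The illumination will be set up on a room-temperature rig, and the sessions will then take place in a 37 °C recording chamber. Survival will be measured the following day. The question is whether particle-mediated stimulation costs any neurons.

Let V(P, T) be the viability of particle-free cells given power P in a setup held at temperature T. The fraction spared by light alone is

L(P, T) = V(P, T) / V(0, T).

Losses can be assigned to the particle treatment only when L is close to 1 under the session conditions. A bench test supplies L(P, room temperature), whereas the experiment requires L(P, 37 °C).

These need not be equal. For some mouse glioma and melanoma cultures under 808 nm light, the first stays near 1 at powers where the second falls, although medium on the bench warms by merely 2 °C or so. Hence neither bench survival nor bench thermometry establishes the required value. Neurons at 980 nm may or may not show this gap, so their value must be measured.

In the warm chamber, apply the full illumination schedule to particle-free neurons at graded powers. Calculate L at 24 hours using unlit cultures handled identically. Stimulate below the power at which L begins to drop, with a light-only culture in each session.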